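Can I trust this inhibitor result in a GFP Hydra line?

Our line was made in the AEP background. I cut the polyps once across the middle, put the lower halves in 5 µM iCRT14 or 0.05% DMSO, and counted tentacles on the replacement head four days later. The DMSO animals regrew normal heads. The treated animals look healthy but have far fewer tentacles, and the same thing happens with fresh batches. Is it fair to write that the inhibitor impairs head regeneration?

Yes, that is a fair reading.

The AEP background matters when you try to provoke an additional head by holding a wound open with fishing line. With the head and foot removed, Basel and 105 form ectopic oral structures after that treatment, while AEP raises its Wnt gene expression and forms none. An inhibitor experiment of that kind in AEP could have a baseline of zero.

You made a single cut and scored the replacement of a missing head in its usual position. That is normal regeneration, which AEP can do, as your DMSO animals show. You can keep your line and your protocol.

Plot tentacles per animal at day four for both treatments, including animals with none. Show the batches separately, and report the difference from vehicle with its uncertainty. Give the strain, cut position, dose and exposure period in your methods. You can then state that iCRT14 impairs head regeneration at that time point, which is consistent with a requirement for TCF activity.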